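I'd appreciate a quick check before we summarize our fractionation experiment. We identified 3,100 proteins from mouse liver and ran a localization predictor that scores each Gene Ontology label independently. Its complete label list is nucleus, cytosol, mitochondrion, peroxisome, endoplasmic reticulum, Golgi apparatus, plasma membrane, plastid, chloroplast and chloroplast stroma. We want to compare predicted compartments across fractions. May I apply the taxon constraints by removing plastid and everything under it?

Yes, remove that branch. Deleting descendants causes trouble when an excluded term sits above others that describe real, curated biology in your clade, as happens with some animal-defined developmental terms used for plants. In that case you would build the label set upward from experimental annotations.

Your branch contains only plastid, chloroplast and chloroplast stroma, and mouse cells have none of these. Your label list also offers no broader ancestor to receive those predictions. Drop the three columns, record the ontology release, and compare fractions using the remaining seven scores.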